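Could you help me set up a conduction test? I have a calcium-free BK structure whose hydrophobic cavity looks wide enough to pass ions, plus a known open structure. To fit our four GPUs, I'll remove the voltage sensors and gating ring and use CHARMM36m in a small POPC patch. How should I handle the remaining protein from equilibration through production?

Cutting away a structure's surroundings makes it tempting to clamp what remains. But a clamp also blocks any small adjustment on which function depends.

In this pore, the inner helices need to settle closer together and point hydrophobic side chains inward, whereupon much of the water leaves and current collapses. Backbone restraints kept through production prevent that, making a non-conducting channel look open.

So restrain the backbone, at 1000 kJ/mol/nm², only for about 50 ns after minimization while the cavity fills. Then free the entire protein for at least 200 ns without voltage, until hydration and helix spacing stabilise, checking that the tetramer stays intact. Run five to ten unrestrained 1 µs replicas at 300 mV in 1 M KCl. Put the open structure through identical stages, and call yours non-conducting if both its water count and current are much lower.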